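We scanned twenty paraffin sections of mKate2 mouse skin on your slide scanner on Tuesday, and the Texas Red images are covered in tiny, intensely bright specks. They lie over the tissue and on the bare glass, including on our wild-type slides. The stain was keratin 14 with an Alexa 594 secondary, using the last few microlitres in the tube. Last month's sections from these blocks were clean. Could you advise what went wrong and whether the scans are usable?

The specks are most likely aggregated Alexa 594 secondary, which collects in the last few microlitres of a tube. Their presence on bare glass and wild-type slides rules out mKate2 as their source, and your blocks should be fine.

However, mKate2 can stay fluorescent through paraffin processing and shows in Texas Red, inflating apparent keratin 14 staining. Check by comparing mKate2 and wild-type sections at your scan exposure, after your usual processing but with DAPI alone. If the reporter shows, restain using a 488 or 647 secondary, checking that channel for bleed-through.

Otherwise, the scans are probably usable for showing where keratin 14 is, provided the basal epidermis and follicles stand out clearly. For area or intensity measurements, mask the specks by size and brightness, using one rule for every slide. Restain if they crowd the epidermis or you need publication images, since washing rarely removes them.

Use fresh sections and a new tube of secondary. Spin it at 10,000 g or more for ten minutes at 4 °C, pipette from the top, and dilute about 1:500 in freshly filtered blocking buffer. Keep the sections wet throughout, and wash three times for five minutes in PBS with 0.05% Tween 20.

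Dirty buffer or mountant is less likely, but check before repeating all twenty. Coverslip a blank slide with mountant alone, and stain one section with only the new secondary. Specks on the blank mean replacing the mountant or slides, while specks only on the stained slide point to the buffers. If both are clean, go ahead.

When rescanning, set the exposure on real epidermal staining, because bright specks can make automatic exposure too short.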